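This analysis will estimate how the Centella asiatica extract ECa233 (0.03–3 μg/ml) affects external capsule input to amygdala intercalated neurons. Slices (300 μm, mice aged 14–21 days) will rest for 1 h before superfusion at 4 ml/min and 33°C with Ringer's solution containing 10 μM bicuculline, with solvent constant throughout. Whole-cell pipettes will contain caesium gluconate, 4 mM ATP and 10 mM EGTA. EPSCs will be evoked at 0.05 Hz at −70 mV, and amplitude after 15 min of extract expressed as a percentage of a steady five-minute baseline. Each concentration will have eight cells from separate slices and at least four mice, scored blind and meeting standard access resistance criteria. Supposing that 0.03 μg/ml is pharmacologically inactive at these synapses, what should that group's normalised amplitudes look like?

At −70 mV with GABA-A receptors blocked, the evoked current mainly reports AMPA receptor activation. Its amplitude depends on the number of fibres recruited, their release probability, postsynaptic responsiveness and clamp quality. With an inactive extract and constant solvent, only a change in one of these over time could move the normalised value systematically.

The main candidate is drift from dialysis or repeated stimulation, which a comparison with each cell's own baseline would attribute to the extract. To resemble a convincing effect in eight cells, it would need to reach roughly 15–20% in a consistent direction. However, one stimulus every 20 seconds allows ample vesicle recovery and delivers only 45 stimuli during exposure. ATP supports receptor maintenance, while EGTA and the negative holding potential limit calcium-dependent plasticity. The steady baseline screens out early rundown, and the access criteria exclude deteriorating recordings. A few percent of drift remains plausible over 15 minutes, but a large decline is unlikely.

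Bicuculline could also permit polysynaptic activity that contaminates the response. It is present during baseline too, however, and such activity mostly follows the initial monosynaptic peak, so it is more likely to add scatter than to shift the mean.

The 0.03 μg/ml group should therefore cluster around 100% of baseline. As rough estimates, individual cells might fall between 80 and 120%, with a mean within 5–10 percentage points of 100% and an essentially flat time course as the extract washes in.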